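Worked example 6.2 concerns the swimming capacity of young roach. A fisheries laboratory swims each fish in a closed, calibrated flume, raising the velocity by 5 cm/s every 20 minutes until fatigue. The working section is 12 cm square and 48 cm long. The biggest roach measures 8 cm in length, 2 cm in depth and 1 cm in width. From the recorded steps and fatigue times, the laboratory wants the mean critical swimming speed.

Usual practice accepts any section that the fish blocks by less than 10%, but near that limit confinement can lower critical speed by roughly a fifth, which the standard correction barely repairs. Accurate work calls for about 2% blockage.

Here, body cross-section is π × 2 × 1/4 = 1.6 cm², only 1.1% of the 144 cm² section, and the fish have six body lengths of room. The ordinary calculation therefore stands. For each roach, add 5 cm/s × (minutes endured in the final step/20) to the last completed velocity, then average across fish.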